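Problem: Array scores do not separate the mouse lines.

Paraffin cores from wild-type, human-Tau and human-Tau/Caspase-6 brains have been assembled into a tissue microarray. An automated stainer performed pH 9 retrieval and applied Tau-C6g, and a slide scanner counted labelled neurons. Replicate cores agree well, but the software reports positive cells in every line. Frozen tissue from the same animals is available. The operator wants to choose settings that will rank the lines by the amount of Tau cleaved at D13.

Tau-C6g signal in paraffin-embedded mouse brain can arise without the antibody's epitope. Wild-type mice have no such epitope on their Tau, yet their neurons stain. Because the unidentified target might explain every labelled cell, raising the threshold or subtracting the wild-type score cannot turn these counts into cleavage measurements. Agreement between cores shows only that the binding is reproducible.

Switch to a denaturing immunoblot, which lets you check the size of the target against a known product.

1. Lyse frozen samples of all three lines in RIPA plus protease and phosphatase inhibitors.
2. Generate the known product by combining roughly 200 ng recombinant human Tau with 330 ng active Caspase-6. Run one-hour and four-hour reactions at 37°C, and reserve undigested protein.
3. Generate a tissue equivalent. Heat a lysate containing human Tau for five minutes at 95°C, spin it, and precipitate the soluble fraction with acetone. Take it up in caspase buffer and digest 100 µg under the same conditions.
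4. Resolve the controls and roughly 20 µg of each lysate by SDS-PAGE, then transfer. Incubate overnight at 4°C in a Tau-C6g dilution that reveals digested recombinant Tau and leaves intact Tau blank. Detect with a light-chain-specific secondary, since mouse heavy chains migrate near Tau.
5. Probe duplicate membranes with Tau12 (residues 9–18) and for total Tau. Selective loss of Tau12 signal supports cutting in the digests.
6. Score a Tau-sized band as positive only if wild-type brain and undigested recombinant protein lack it. Assign it to Caspase-6 only if it rises above the human-Tau line.

Do not rank a bandless line as zero. Cleaved brain Tau can go undetected, so enter "inconclusive," particularly when step 3 also yields no band. The blot has yet to prove itself for cleavage in vivo.

The staining evidence covers just one protocol. Another stainer program might work, provided epitope-free cores stay blank and preadsorption with cleaved Tau eliminates the labelling.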